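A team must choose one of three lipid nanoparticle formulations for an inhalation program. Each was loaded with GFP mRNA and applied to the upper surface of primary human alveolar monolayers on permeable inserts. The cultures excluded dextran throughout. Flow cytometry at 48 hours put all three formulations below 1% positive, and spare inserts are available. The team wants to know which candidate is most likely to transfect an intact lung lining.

The ranking depends on where the signal originates. Suppose a fraction f of cells lies unpolarized on top of the sheet, expressing GFP with probability q, while polarized cells express it with probability p. Dissociation pools them, giving:

M = (1 − f)p + fq.

The decision needs p. With hypothetical values f = 0.02 and q = 0.25, M is 0.5% even when p is zero. Dextran exclusion cannot constrain f, because the sheet underneath stays sealed.

One measurement cannot fix three unknowns, so measure position. Stain intact inserts for nuclei, ZO-1 and E-cadherin, and inspect each positive in confocal XZ and YZ views. Cells sharing the junctional belt are integrated, and those above it are overlying. Tally them separately. Then p = integrated positives / all integrated cells. About 100 integrated positives per formulation give ±20% relative precision.

This assumes cells stayed put, yet epithelia can expel cells after entry. Before discounting overlying positives, check whether undosed inserts carry fewer overlying cells, earlier positives lie within the sheet, and apical washes contain green cells. If nothing suggests expulsion, rank by p.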